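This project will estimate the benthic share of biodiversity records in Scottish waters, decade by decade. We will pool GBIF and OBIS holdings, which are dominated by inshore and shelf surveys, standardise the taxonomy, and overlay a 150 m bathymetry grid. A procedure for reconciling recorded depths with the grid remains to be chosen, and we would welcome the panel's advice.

Review: The applicants want a proportion, and only one of its components routinely touches the limit used to judge validity. Trimming at such a limit removes that component preferentially, because even slight scatter takes it over the line. Bottom samples are the exposed component here, probably owing to small mismatches between coordinates, soundings and pixels. Simple deletion would therefore tend to understate the benthic share and suggest neglect of the seabed.

The size of the effect cannot safely be guessed. About half of the depth-bearing records can disappear, chiefly on the shelf, with only around one survivor in twenty classed as benthic. Since other groups have had mixed results, a pilot on a random subset is needed.

I recommend two independently reported checks. A 500 m contour should exclude records claiming deep water from shallow-side positions, usually very few. The pixel comparison should only label records as above, at or below the seabed, within a tolerance drawn from depth accuracy. Retain the last group outside the habitat split, tabulate it by decade and source, and show how the benthic share changes with the tolerance.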